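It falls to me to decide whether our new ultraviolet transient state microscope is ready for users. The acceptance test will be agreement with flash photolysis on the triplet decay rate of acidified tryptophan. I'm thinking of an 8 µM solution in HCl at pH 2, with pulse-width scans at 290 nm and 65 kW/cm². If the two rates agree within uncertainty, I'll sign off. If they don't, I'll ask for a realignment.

Rushing this could make me fail a perfectly good microscope. In plain acid at that irradiance, tryptophan's pulse-averaged signal goes back up between 0.5 and 10 µs, in all likelihood because excitation shifts its protonation. Triplet relaxation could be buried underneath, and I'd blame the optics for a disagreement caused by the sample.

I'll include 40 mM HEPES, which leaves a negligible upswing, and then titrate to pH 2. Both instruments must measure that same solution at the same temperature and oxygen level. Beforehand, I'll scan it at top irradiance beside an unbuffered sample and an NaCl sample of equal ionic strength, both at pH 2. That will confirm the upswing is gone and show whether salt alone would do.

Could I keep the plain acid and fit both protonation forms instead? That model needs its triplet rates fixed from an independent measurement. Feeding it the flash photolysis values would make my benchmark circular.

I'll base acceptance on the HEPES solution, and consider realignment only if the rates still disagree once the upswing is gone.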